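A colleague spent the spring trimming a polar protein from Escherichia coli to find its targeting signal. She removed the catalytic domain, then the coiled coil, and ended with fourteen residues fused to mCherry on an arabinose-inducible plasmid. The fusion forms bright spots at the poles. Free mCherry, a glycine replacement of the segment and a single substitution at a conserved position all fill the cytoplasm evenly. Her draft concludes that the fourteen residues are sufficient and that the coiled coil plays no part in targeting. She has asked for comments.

The draft's conclusion does not yet follow, because mCherry may be doing the coiled coil's job. Despite its monomeric label, it appears to self-associate weakly in bacteria, which could pair two peptides that bind too feebly alone. The effect can make nearly the whole difference between bright foci and none.

Her controls cannot reveal this. If foci need both the peptide and tag association, every control lacking a working peptide will be diffuse. They establish only that the sequence is necessary.

She should change the tag's ability to pair while holding the peptide constant.

1. Most importantly, replace mCherry with superfolder GFP bearing lysine or arginine at position 206. Check the plasmid, since the original has valine there.
2. Make two dimerizing versions of that fusion, one with alanine at 206 and one with N149Y, keeping the linker and tagged end unchanged. Agreement between them argues against a quirk of either mutation.
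3. Express each tag alone, and confirm that the full-length protein localizes with the monomeric tag.
4. Verify intact fusions at similar concentrations, because higher levels favor weak association. Divide cells with foci by all fluorescent cells, counting about 100 in each of three cultures.

Foci with the monomeric tag would mean that the peptide needs no added dimerizer, though it might self-associate. Foci with only the dimerizing GFPs, alongside diffuse free tags, would justify "sufficient when dimerized." She can check that by adding a leucine zipper to the monomeric fusion and looking for rescue. Foci with mCherry alone would be a tag-dependent result of unknown cause.

The evidence for this artifact is narrow, with pairing inferred from tag variants, and its frequency is unknown. For now, her draft should leave the dimerization requirement unresolved. Even a successful rescue would leave the native oligomeric state and the peptide's function to be tested separately.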